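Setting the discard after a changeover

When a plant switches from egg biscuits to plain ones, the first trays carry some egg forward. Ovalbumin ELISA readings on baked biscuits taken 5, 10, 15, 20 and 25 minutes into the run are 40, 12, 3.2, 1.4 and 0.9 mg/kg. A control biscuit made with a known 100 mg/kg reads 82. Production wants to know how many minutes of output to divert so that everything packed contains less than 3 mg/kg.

The cutoff depends on the last few readings, where the control says least. Dividing everything by 0.82 suggests that packing can start at 20 minutes. However, the fraction recovered can shrink to around 35–40% at trace levels, making those biscuits about twice as contaminated as calculated. The tail then looks cleaner than it is, and too little is diverted. That estimate rests on little evidence, so measure recovery in the plant's own recipe.

Mix a diluted egg premix into dough before baking to give about 1.5, 3, 6 and 15 mg/kg, and include a blank. Calculate true content as ovalbumin added divided by baked mass. Extract each several times with the timed samples. Convert each reading y using its neighbouring references, which have readings y1 and y2 and contents c1 and c2:

content = c1 + (y − y1)(c2 − c1)/(y2 − y1).

Do not extrapolate below the lowest reference. Start packing only once samples consistently read below an independently prepared 3 mg/kg reference by more than the measurement uncertainty.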